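A virologist might assume that untreated, refrigerated virus stays native. Yet the fusion protein of respiratory syncytial virus refolds within days, so an antibody against its original shape loses signal while total protein looks unchanged. Any unstabilised preparation may shift between forms, only some of which an assay detects.

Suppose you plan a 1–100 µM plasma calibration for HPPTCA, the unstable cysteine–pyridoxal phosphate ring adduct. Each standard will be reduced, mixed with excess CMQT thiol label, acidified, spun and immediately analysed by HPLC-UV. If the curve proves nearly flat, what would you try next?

This preparation can also keep changing, although in a useful direction.

| Part | Virus | Plasma extract |
|---|---|---|
| Earlier form | Original fold | Unlabelled HPPTCA |
| Later form | Refolded protein | Labelled derivative |
| Form wanted | Earlier | Later |

Speed helps the virologist, but here it could make you abandon a workable assay as insensitive.

Try a five-hour hold at room temperature between adding acid and spinning. Spare CMQT needs about that long to label HPPTCA, probably because acid must open the ring, whereas cysteine is labelled within minutes. Do not chill or neutralise during the hold. The developed peak is stable for at least 48 hours, so inject every standard and unknown within that window.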